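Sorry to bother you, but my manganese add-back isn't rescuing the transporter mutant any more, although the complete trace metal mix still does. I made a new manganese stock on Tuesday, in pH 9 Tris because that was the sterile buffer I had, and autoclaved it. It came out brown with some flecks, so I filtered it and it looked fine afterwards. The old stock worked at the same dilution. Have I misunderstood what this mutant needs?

You probably haven't misunderstood the mutant. Your new stock has almost certainly lost most of its manganese. At pH 9, air oxidises Mn(II) to insoluble brown oxides, and autoclaving speeds this up. Those flecks were your manganese, and the filter removed them. The trace mix still works because its manganese is still dissolved.

Discard Tuesday's stock as chemical waste, since you can't know what concentration remains. Make 100 mM manganese chloride by dissolving 0.198 g of the tetrahydrate in ultrapure water to 10 mL, with no buffer. Pass it through a 0.22 µm filter into a sterile plastic tube and keep it in the fridge, where it should last for months. It should be colourless or very faintly pink. Make working dilutions in sterile water, adjusting for any difference from your old stock's strength, and add them to cooled medium just before use. Avoid mixing the concentrate with phosphate stocks, which can also precipitate it.

To confirm, grow the mutant with no addition, the fresh stock and the complete mix, matching the final manganese concentrations, with wild type alongside. Include the old stock if you have any left. I'd expect the fresh stock to restore the rescue, and you can then repeat anything that used Tuesday's batch.

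If only the mix works, try a tenfold higher and lower manganese dose, then the mix made without manganese. That will show whether the dose is wrong or your current medium is also short of another metal.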